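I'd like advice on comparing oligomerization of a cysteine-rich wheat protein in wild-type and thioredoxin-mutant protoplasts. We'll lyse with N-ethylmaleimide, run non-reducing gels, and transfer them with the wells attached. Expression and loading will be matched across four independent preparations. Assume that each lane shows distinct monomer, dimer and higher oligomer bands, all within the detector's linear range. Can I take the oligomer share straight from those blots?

Yes, your non-reducing blots are the right measurement. They can conceal a difference when the protein runs wholly as oligomers in every sample, leaving all the lanes with the same maximum score. Your lanes contain monomer and dimer as well, so the oligomer share has room to move in either direction.

Define monomer, dimer and oligomer regions once, and use those boundaries for every lane. Extend the oligomer region to the top of the membrane so that the largest species are counted. Subtract background from each region, then divide the oligomer signal by the sum of all three.

This gives one value per genotype for each preparation. If the two genotypes are prepared side by side, subtract the wild-type value from the mutant value within each pair and summarize the four differences with a mean and confidence interval. Show the individual points beside a full-length blot, and report the result as the oligomer fraction in thiol-blocked extracts. You can go ahead with the experiment as designed.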